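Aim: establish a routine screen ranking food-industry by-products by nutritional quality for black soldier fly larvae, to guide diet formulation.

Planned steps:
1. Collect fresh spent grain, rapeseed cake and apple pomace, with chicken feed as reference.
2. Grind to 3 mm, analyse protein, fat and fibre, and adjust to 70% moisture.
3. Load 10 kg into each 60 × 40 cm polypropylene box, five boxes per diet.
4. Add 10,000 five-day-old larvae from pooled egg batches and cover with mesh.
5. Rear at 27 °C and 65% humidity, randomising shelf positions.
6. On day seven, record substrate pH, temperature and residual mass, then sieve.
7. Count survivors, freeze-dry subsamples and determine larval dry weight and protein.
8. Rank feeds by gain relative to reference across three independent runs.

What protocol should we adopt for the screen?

Larval gain reflects the conditions inside the substrate as well as its nutrients, so the question is whether two equally nutritious feeds could rank differently here. Underfeeding seems unlikely to cause that. Each larva receives 0.3 g of dry matter, a reasonable ration, and exhausting the digestible part of a poor feed is a fair reflection of its quality. Dry weights exclude differences in larval water content, while pooled eggs and randomised shelves cover stock and room effects.

Heat is harder to dismiss. Ten thousand larvae and the microbes in 10 kg of wet feed can warm the substrate well above the air, by roughly 10 to 15 °C. That warming depends on the diet. A rich feed could overheat and suppress growth, a moderate one could warm just enough to accelerate it, and pomace might stay cooler. Because this would recur in every run, a distorted ranking would look reproducible. A reading on day seven could miss it entirely, since the hottest boxes may have exhausted their feed and cooled by then.

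Equal moisture also does not mean equal wetness. Fibrous pomace and spent grain can hold 70% water in an open structure, whereas ground cake or chicken feed may become a poorly aerated paste. Larvae could then grow badly or escape for physical reasons. Pomace acidity worries me less, because the larvae tolerate a broad pH range and you already measure it.

I would adopt your protocol with two changes. First, scale down to about 200 larvae on 200 g in shallow, well-spaced containers that shed heat, with continuous logging to confirm that substrate temperatures stay within roughly 2 °C across diets. Second, keep dry matter per larva constant but add water to just below each feed's holding capacity, maintaining that level as it dries. I am fairly confident that self-heating risks distorting the original ranking, and less sure how much texture would contribute.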